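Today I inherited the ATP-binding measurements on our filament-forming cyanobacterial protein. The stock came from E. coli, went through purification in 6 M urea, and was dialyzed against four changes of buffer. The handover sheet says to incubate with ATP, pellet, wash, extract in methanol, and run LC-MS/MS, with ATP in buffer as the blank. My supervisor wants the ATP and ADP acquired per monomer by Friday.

My instinct says the urea emptied this protein, but E. coli nucleotides could still be attached, and a blank without protein cannot detect them. Probably only traces remain, though that is poorly documented, so I will check by extracting the stock directly.

I will also process ATP-free protein and plain buffer beside the planned tubes. For each nucleotide, in moles per mole of each sample's recovered monomer, my total is ATP-treated protein minus the ATP blank, and my baseline is ATP-free protein minus buffer. I will report both and their difference, calling it additional binding only if it exceeds replicate uncertainty.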